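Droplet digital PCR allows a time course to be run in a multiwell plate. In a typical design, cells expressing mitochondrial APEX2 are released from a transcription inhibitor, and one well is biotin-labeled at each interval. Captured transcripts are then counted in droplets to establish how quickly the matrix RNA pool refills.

A counter can detect only the RNA that was captured, and the conventional 0.5 mM probe dose restricts capture. Reading more droplets cannot restore untagged molecules. Incubate each well with 5 mM biotin-aniline for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, then quench and extract. Yield rises without apparent loss of specificity, and loading alone scarcely affects viability. Concentrating biotin-phenol equally inflates off-target counts. Because support comes from HEK293T cells, verify against 0.5 mM that your target recovery increases while its ratio to nuclear RNA recovery holds.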